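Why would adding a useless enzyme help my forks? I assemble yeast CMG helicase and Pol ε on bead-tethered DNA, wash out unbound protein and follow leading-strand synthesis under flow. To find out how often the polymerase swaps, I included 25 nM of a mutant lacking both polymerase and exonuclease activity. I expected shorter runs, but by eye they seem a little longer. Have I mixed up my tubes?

Your tubes may be fine, and a primer extension assay will check that. Removing catalysis leaves the protein's binding surfaces intact. The mutant could attach to the helicase and make the fork more durable while the original polymerase keeps working. Expecting shorter runs assumes both that it can push the resident out and that it has no other effect.

The most useful addition is 25 nM active Pol ε, run alongside mutant and buffer. If both proteins extend runs equally, the benefit needs no catalysis. If the mutant gives shorter runs than active enzyme, you have evidence for swapping, even if both beat buffer.

Measure stretches between pauses separately from each molecule's total. You can define a pause as three seconds or more below a tenth of the mean speed. Estimate resolution from inactive tethers and leave unresolved bins out of exponential fits, since a small gain near that limit is shaky.

Then give the mutant to CMG alone. Longer unwinding would support stabilization, although binding would still be an inference.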